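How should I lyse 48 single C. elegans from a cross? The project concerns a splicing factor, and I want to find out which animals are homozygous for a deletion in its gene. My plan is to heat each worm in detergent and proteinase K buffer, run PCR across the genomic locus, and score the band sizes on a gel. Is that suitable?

Yes, that lysis suits your job. Heating C. elegans in detergent and proteinase K is a problem when you want intact purified RNA, because the RNA comes out degraded even though the yield looks normal. That is when you would chill worms in RNAlater and bead-mill them in RLT buffer. Your gene encodes a splicing factor, but your PCR template is genomic DNA, so the state of the RNA has no bearing on the bands. Digest the worms as planned, heat-inactivate the proteinase K, and use the lysates directly for PCR.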